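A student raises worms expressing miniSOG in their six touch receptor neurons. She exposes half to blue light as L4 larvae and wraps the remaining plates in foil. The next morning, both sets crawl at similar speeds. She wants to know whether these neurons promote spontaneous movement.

**Most people would first compare the two sets. Why is that insufficient?**

Even unlit, miniSOG in touch neurons can hinder crawling, so both sets could be impaired.

**What should she measure next?**

She should compare the speeds of foil-wrapped carriers and foil-wrapped noncarriers of matching background. Undisturbed hermaphrodites on food reveal the slowing best. Findings differ between laboratories, so her own line needs testing.

**How should she read the outcome?**

Slow carriers make her null inconclusive. Normal carriers support it, provided light alone is harmless and her assay detects a mec-4 mutant's lethargy.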